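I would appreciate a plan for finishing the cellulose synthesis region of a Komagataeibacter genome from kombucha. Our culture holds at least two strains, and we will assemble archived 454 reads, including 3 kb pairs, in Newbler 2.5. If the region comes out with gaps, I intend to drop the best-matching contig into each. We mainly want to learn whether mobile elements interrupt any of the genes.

Build each join from local overlaps, and examine the tips before inserting anything. As is known for mixed Dehalobacter strains under this assembler, a repeat contig's tip often suits just one of its locations. Dropping it in whole could add misplaced bases to your gene, and rejecting it could hide a real insertion.

First, compare the 1,000 bases bordering each side of the gap with all contigs using BLASTN. Inspect matches exceeding 95% identity at E below 1e-10, and extend until both sides meet. Let mobile elements appear repeatedly.

Second, search each unmatched tip separately. When it matches sequence flanking another copy and has no backing from reads anchored in your gene, trim it and keep the gene's sequence. Resolve other cases with long-insert pairs or PCR, preserving both alternatives meanwhile.

Third, merge so that overlapping bases appear once, then check both junctions and the fill length against your pairs.

Finally, look for clipped reads joining the flanks directly. If both arrangements have support, test the insertion first, because mapping may miss a false deletion. If both hold up, report interrupted and intact versions of the gene.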